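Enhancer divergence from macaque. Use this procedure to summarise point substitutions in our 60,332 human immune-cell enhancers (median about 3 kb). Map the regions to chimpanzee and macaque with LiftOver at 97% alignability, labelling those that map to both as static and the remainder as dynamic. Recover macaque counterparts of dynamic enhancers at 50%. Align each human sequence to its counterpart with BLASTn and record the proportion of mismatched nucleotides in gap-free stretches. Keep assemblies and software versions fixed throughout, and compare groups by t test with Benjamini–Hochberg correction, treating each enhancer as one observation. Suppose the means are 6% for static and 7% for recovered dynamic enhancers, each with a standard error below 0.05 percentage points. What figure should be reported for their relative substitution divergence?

What I am counting is mismatched alignment columns, which can reflect either substitutions or wrongly paired bases beside gaps. If both groups truly had equal divergence, could misalignment produce this difference? One percentage point over 3 kb requires about 30 extra mismatches per enhancer. I would roughly expect 15–25 indels in that length between human and macaque. Even doubling that number, with a false mismatch at every second extra gap, supplies only about ten. At 93–94% identity, alignments are well anchored, and a single insertion of a few hundred bases can make an enhancer dynamic while adding just two edges. Misalignment probably contributes only a small part.

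I also wonder whether the grouping guarantees the result. LiftOver's threshold concerns the fraction of bases that map, and mismatched bases still map, so 97% is no identity cutoff. Regions rich in indels may also accumulate more substitutions, but that is real divergence.

Finally, BLASTn can omit the most divergent stretches, and enhancers failing the 50% threshold are absent. Trimming should be modest at this identity and would tend to shrink the difference, while the exclusion simply limits the claim to recovered enhancers.

I would report a ratio of 7/6, or about 1.17: recovered dynamic enhancers show roughly 17% greater substitution divergence from macaque than static enhancers in aligned, gap-free sequence. The absolute difference is one percentage point, with a standard error no larger than about 0.07 points.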